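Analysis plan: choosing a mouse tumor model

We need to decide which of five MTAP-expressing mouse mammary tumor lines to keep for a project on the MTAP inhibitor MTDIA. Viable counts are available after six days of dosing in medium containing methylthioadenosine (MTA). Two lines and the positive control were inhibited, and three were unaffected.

Sensitivity to MTAP inhibition can emerge late, perhaps because cells temporarily compensate by making more enzyme. Even beside a successful control, a flat six-day curve can become a nanomolar response by day 12.

We will therefore discard nothing until dose series with 10 and 20 µM MTA have run for 12 days, with feeding and redosing every 48 hours and replating every four days. At each count, the IC50 is the dose halving passage-corrected cell numbers relative to MTA alone. Mouse timing is unestablished, so dosing continues while IC50s keep dropping.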